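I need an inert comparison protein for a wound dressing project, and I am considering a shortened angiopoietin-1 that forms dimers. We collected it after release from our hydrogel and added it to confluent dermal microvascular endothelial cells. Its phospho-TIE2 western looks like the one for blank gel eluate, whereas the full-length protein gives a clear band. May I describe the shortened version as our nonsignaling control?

Please check the cell junctions first. A dimeric angiopoietin could switch on a small share of TIE2 there while barely shifting a western, which blends all the cell's receptor together. Your control would then be signaling.

Expose confluent coverslips to the released protein for one hour, covering a few hundred ng/mL and your intended dose. Use blank eluate as vehicle, with angiopoietin-1 and angiopoietin-2 as activation and recruitment controls. Fix and stain for nuclei, total TIE2 and TIE2 phosphorylated at Tyr992, then acquire unsaturated images with unchanged settings.

Have a blinded colleague mark several hundred random junctions per group without the phospho channel. **In each junction, remove background and take phosphorylated over total TIE2**, so that extra receptor is not mistaken for activation.

A consistent increase over blank eluate in three or more independent runs disqualifies your control. If there is none and the controls perform, describe it as inactive at those doses. Experience with this readout is limited to TIE2-overexpressing umbilical vein cells, so verify your dermal staining with TIE2 knockdown.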